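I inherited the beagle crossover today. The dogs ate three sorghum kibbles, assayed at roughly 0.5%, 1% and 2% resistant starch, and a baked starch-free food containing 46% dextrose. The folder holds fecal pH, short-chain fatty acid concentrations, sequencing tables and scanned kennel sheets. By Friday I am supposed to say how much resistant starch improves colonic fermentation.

My instinct is to subtract the starch-free baseline, but that much dextrose can give dogs diarrhea, probably osmotically. A sick baseline could have high pH, depleted fatty acids and different bacteria, and I would be crediting all of it to sorghum.

So the kennel sheets come first. I will list stool score, fecal dry matter, intake and weight change for each food, looking for scores of 3.5–4 where 1 is liquid and 5 is hard. Labs have had mixed results, so I need to see what happened in these dogs.

If they had diarrhea on dextrose, I will name it as the likely cause of those contrasts and estimate the starch response from pairwise comparisons of tolerated kibbles only. Dividing wet fatty acid values by the dry matter fraction handles dilution but will not repair the baseline.

I should be ready for a small answer. A fourfold span at these low levels may hardly alter total fatty acids or microbiota, although that would not rule out benefits at other doses.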